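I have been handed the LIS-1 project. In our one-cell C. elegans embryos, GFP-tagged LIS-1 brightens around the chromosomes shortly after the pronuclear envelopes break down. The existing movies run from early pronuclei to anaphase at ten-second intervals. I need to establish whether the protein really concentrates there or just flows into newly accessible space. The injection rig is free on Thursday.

I need a passive reference, and its chemistry matters most. My reflex would be size-matched dextran, but dextran itself builds up in the spindle region. Different sizes do so at nearly the same time, so ordering another is unlikely to help. If LIS-1 and dextran both rose 1.5-fold, division would give one and I would dismiss a real effect.

I will start with nonreactive rhodamine-labeled polyethylene glycol (PEG), guessing at 20–40 kDa, and image at least three hours after gonad injection. The evidence that PEG stays unenriched is limited, so I will watch it alone first. It must stay outside intact pronuclei, then settle near cytoplasmic brightness. That plateau should match free GFP in separate embryos. An overshoot means changing the dye or polymer.

For each channel, I will mask centrosomes and calculate N as mean spindle intensity divided by mean embryo intensity before pronuclear growth. After PEG levels off, I will report E = N_LIS-1/N_PEG alongside both curves. Values above one would indicate more than passive entry, without proving specific binding.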